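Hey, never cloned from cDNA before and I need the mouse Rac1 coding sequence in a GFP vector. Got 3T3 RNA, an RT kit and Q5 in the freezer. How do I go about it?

I'd amplify the 579 bp coding sequence and put it into pEGFP-C1 or similar. GFP must go on the N terminus, because Rac1's C terminus is prenylated for membrane targeting.

Take the RefSeq sequence and design primers matching about 20 bases at each end, keeping the stop codon. Add two different restriction sites absent from the insert, plus six spare bases outside each, and check the frame with GFP.

Reverse transcribe 1 µg of DNase-treated RNA with oligo(dT), including a no-RT control. Use 1 to 2 µl in a 50 µl Q5 reaction with 0.5 µM of each primer. Start at 98°C for 30 seconds, then run 30 cycles of 98°C for 10 seconds, annealing for 20 and 72°C for 30. Get the annealing temperature from NEB's calculator, entering only the matching bases.

Gel-purify the band, digest insert and vector, clean up, and ligate 50 ng of vector with a threefold molar excess of insert. Transform DH5α and plate on kanamycin for pEGFP-C1, alongside a vector-only ligation. If the sites are awkward, use Gibson assembly with 20 base overlaps.

Sequence three or four clones across the insert and junction, since you could pick up a PCR error or Rac1b, a splice variant 57 bases longer.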